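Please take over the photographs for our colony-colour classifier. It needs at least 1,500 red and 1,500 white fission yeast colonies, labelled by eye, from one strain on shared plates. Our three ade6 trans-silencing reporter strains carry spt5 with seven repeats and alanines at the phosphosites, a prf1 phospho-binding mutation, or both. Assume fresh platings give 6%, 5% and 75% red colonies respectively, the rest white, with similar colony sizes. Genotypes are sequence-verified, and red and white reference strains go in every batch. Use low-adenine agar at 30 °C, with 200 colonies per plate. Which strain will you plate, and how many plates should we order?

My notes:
The rarer colour sets the plate count. At 200 colonies per plate, the spt5 strain gives 12 reds and needs 125 plates, while the prf1 strain gives 10 and needs 150. The double gives 150 reds and 50 whites, so whites become limiting and 30 plates reach 1,500 on average. That is at least a fourfold saving, provided the colonies suit the job.

The jump from 5 or 6% to 75% is striking for two mutations that plausibly affect the same Spt5 and Prf1 interaction. However, the genotypes are sequenced and those frequencies are what I've been given for fresh platings. Explaining the synergy wouldn't change a photograph. Likewise, silencing is heritable and reversible, so picking an unusually red founder could shift the ratio, but following the same fresh-plating procedure keeps me within the stated figures.

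Could the classifier learn something other than colour? Sizes are similar, and both classes share a genotype, agar and lighting, so the obvious shortcuts are absent. Low adenine at 30 °C is the usual way to develop the pigment, and the reference strains will reveal a poorly coloured batch. The labels describe appearance, so it doesn't matter whether a white colony lost silencing or never established it.

That leaves usable yield. On a 90 mm plate, 200 colonies of about 2 mm cover a tenth of the surface, and random placement could leave around a third touching a neighbour. Many of those will still be easy to label and crop, but I should expect some rejects. Forty plates give 2,000 whites, with a sampling spread of only about 40, which allows nearly a quarter to be discarded. Forty-five allow nearly a third.

I'll plate the double mutant and order 50 low-adenine plates, 45 for the dataset and five for the reference strains. That should give about 6,750 reds and 2,250 whites before rejects, and I'm confident it will cover both targets.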